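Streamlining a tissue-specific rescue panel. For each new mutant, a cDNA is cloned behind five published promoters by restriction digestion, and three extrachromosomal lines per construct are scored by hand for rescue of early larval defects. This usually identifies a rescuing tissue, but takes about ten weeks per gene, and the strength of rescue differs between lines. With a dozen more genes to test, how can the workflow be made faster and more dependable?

I'd build a reusable set of promoter vectors and test the genes in parallel, using arrays for a quick first pass and single-copy insertions to confirm the hits. The variation between lines mostly reflects array copy number and mosaicism, so faster cloning alone won't cure it.

Make the five backbones once, each with the same Golden Gate or Gibson entry site, followed by an SL2-linked fluorophore and a common 3' UTR. This shows where each transgene is expressed without tagging the protein. Have the cDNAs synthesized with compatible ends, assemble in batches, and check by whole-plasmid sequencing. Once the parts arrive, sixty constructs should take two to three weeks.

Early larval defects often begin in the embryo, so before batch cloning, image each backbone's reporter in whole embryos and young larvae. Replace any promoter that comes on too late or in other tissues, where it could give misleading rescue. The excretory promoters pgp-12 and glt-3, for example, can also express elsewhere in embryos, while T28H11.8 appears cleaner but may miss lumen initiation.

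Injection and scoring then become the bottleneck. Use single-cell expression data and the phenotype to choose the two likeliest tissues per gene, and inject those first, alongside a native or ubiquitous promoter control to show that the cDNA works. Start at 5 to 10 ng/µl, with a constant co-injection marker and carrier DNA to 100 ng/µl. Test the remaining promoters if rescue is absent or partial, or if you want to claim specificity.

For scoring, use timed egg lays and one predefined readout, such as body length or the fraction reaching L4. Image about 50 fluorescent animals per line and compare them with their nonfluorescent siblings, measuring blind or automatically. Keep three lines, and trust a negative only when you can see expression in the right tissue.

Confirm the rescuing tissue and one negative tissue at a single landing site, using recombinase-mediated cassette exchange or MosSCI. One or two verified insertions per construct are enough, although weak promoters may underexpress. These share the array's promoter, so back up key autonomy claims with a second validated driver or tissue-specific depletion. If insertion is already routine in your lab, skip the arrays altogether. Either way, pilot the system on a gene you've already solved, then run the dozen in overlapping batches of four.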